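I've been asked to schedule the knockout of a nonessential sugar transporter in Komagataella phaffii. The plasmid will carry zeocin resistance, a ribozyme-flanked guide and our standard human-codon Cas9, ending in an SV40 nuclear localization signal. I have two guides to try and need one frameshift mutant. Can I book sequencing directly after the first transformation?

I'm relying on a targeting peptide to take an enzyme across an internal membrane. That fails when the cell transports that particular fusion poorly, leaving a good enzyme looking feeble. This is one untested explanation, alongside toxic nuclear excess, for why SV40 often gives MAD7 only a few percent disruption in this yeast, while the host's Set7 signal can give over ten times as much. For MAD7, I'd first set aside time to screen signals and coding sequences together.

But my nuclease is Cas9, and Cas9 with SV40 is an established working combination in this host. Enough of it evidently reaches the nucleus.

I'll keep the plasmid and make the booking: transform, pick eight colonies per guide, and sequence the target to find a frameshift.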